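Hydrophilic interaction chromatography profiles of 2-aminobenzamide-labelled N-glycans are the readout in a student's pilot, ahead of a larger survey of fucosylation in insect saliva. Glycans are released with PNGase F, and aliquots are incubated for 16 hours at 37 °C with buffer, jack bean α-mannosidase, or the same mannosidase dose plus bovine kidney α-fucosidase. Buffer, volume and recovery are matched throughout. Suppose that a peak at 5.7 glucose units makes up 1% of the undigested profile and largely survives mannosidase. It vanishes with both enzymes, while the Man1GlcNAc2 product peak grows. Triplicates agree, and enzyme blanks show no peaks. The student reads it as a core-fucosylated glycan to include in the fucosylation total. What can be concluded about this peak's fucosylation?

I am measuring the retention and fluorescence of a reducing-end label, so fucose is only inferred from what the enzyme preparations do. Matched recovery and agreeing triplicates argue against accidental loss, and the equal mannosidase dose means something in the fucosidase preparation is responsible. Must that be fucosidase activity?

If this were a core-fucosylated glycan with exposed mannoses, mannosidase alone should trim it towards fucosylated Man1GlcNAc2, because core fucose does not cap the arms. Yet it largely survives, suggesting that something else protects them. Removing core fucose should then shift the peak modestly earlier and leave that protection intact. Reaching Man1GlcNAc2 requires the arms to be uncovered too.

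What could uncover them? Kidney is rich in other glycosidases, including β-hexosaminidase. A trace acting for 16 hours could remove terminal GlcNAc from a species this scarce, letting mannosidase finish the job. A glycan with no fucose would then give exactly this result. I don't know that the preparation is contaminated, but enzyme blanks cannot exclude it, since they contain no labelled substrate, and triplicates would simply repeat it. A fucose capping an arm could also fit. Nor is the product assignment secure, because other core-fucosylated glycans would feed the Man1GlcNAc2 peak in the double digest and could swamp a 1% contribution.

Conversely, real fucosylation could be invisible. PNGase F does not release glycans with core α1,3-fucose, which insects can make, so any total covers only the PNGase F-sensitive pool.

I can conclude that the peak is susceptible to the combined preparations, but not that it contains fucose, let alone core fucose. I would report it as unassigned and leave it out of the fucosylation total unless LC-MS/MS of the undigested peak shows a deoxyhexose, calling it core-linked only if fragments place it on the labelled GlcNAc.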